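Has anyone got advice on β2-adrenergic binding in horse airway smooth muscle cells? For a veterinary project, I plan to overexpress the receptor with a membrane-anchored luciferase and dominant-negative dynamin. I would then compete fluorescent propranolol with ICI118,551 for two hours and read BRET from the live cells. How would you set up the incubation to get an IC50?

Make ice your default. In HEK 293T cells overexpressing this receptor, low ICI118,551 doses boost bystander BRET after two hours at room temperature, dominant-negative dynamin notwithstanding, and ice restores a proper competition curve. Whether horse airway cells do likewise is unsettled, so put a duplicate plate at room temperature in your first run. Give both plates subnanomolar doses, tracer-only wells and tracer-free wells. Plain competition should only take the signal downward. If just the warm plate overshoots its tracer-only level, stay with ice and report the one-site IC50 as a cold-incubation value.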